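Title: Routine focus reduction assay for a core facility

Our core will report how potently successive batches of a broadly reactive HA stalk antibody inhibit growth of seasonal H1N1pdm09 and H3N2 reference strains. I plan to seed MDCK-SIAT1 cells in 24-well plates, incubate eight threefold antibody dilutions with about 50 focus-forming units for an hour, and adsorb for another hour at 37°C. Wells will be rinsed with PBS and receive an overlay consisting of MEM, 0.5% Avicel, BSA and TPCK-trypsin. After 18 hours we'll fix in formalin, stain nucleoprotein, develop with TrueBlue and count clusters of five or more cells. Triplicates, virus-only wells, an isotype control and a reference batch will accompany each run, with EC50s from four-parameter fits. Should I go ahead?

The first thing I want to check is whether the foci will be countable. MDCK-SIAT1 cells suit both subtypes, including recent H3N2 viruses, and BSA without serum leaves the trypsin active. Avicel at 0.5% is fairly thin, but undisturbed plates and an 18-hour incubation should keep about 50 foci separate. Eight threefold dilutions span roughly 2,000-fold, which should be enough range. None of that needs changing.

Next I'll follow the antibody through the steps. It meets the virus for an hour, stays during adsorption and is then rinsed away, and the overlay contains none. Stalk antibody already bound to a virion can travel into the endosome and block fusion, so I would still expect a dose response. But these antibodies can also act later, by hindering cleavage of new HA0, interfering with virus release and neutralising progeny. Here, any virus that escapes the first encounter spreads essentially unopposed and makes a normal focus.

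Does that matter for comparing batches? It might be acceptable if the core were reporting entry neutralisation, but the stated quantity is growth inhibition. The assay risks understating that potency, possibly by different amounts for H1N1 and H3N2. The reference batch would not reveal the gap, because it gets the same rinse, and the curves could look perfectly convincing.

With antibody present throughout, some foci would shrink without disappearing, so I also wonder about the five-cell cutoff. Applied consistently, though, it is a reasonable definition of successful spread, and I would keep it.

I would go ahead with one change: add antibody to each well's overlay at the same concentration used in its inoculum, doing likewise for the isotype control and reference batch. I am fairly confident that the current plan risks reporting mainly entry inhibition as growth inhibition, though I cannot predict how far the EC50s will shift.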